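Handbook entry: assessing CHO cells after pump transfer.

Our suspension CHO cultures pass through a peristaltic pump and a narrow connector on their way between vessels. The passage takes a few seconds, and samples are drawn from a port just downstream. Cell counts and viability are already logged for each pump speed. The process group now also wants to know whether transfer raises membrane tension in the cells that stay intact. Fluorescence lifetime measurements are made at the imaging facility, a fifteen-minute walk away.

The fifteen-minute walk is long enough for a stretched membrane to relax, so live samples could all arrive looking alike. Fix prestained cells at the port instead. Differences in Flipper-TR lifetime can remain readable afterward.

1. Load live cells with 1 µM Flipper-TR for 40 minutes at 37 °C before pumping. Adding probe after fixation has not been validated.
2. Put two stained portions in full-strength and half-strength PBS, about 274 and 137 mOsm. Fix them as in step 4 while the diluted portion is still swollen, preferably maintaining each buffer's strength. This pair tests whether a known stretch survives your handling.
3. Take an unpumped aliquot, one straight from the port, and one allowed ten minutes of recovery. **Fix the port sample at once, because any wait can erase the effect.** Refine the recovery interval with a time course.
4. Use 4% paraformaldehyde for 15 minutes at room temperature, followed by two rinses, for every sample. Identical treatment keeps fixation effects from being mistaken for pump effects.
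5. Let the cells settle on poly-L-lysine-coated glass and image their equators at a consistent time after fixing. Avoid permeabilization and long storage, which are untested.
6. Fit I(t) = A1·exp(−t/τ1) + A2·exp(−t/τ2) and record, per cell, the component holding most photons, usually the longer. Look at the maps as well, since a mean can conceal local patches.
7. Confirm that swollen cells exceed isotonic cells and that rested cells approach baseline. Without osmotic separation, a null pump result cannot be interpreted, and you must fix earlier or arrange live imaging.
8. State results as relative changes consistent with altered tension. Lipid composition also affects lifetime, and live calibrations do not carry over.

The approach rests on limited evidence, and the share of the live signal retained is unknown, so include the osmotic pair in every run.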